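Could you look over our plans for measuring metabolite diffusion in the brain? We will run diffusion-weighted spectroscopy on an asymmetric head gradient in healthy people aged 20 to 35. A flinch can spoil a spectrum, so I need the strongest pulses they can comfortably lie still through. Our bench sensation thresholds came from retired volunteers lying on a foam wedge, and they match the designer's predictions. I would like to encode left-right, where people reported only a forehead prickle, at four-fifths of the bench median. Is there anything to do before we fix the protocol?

Yes, measure that axis in the scanner first. The prickle marks it as the face-stimulating axis, where four-fifths of the bench median may exceed your participants' actual median. Matching predictions, or agreement on the other axes, would not protect you.

**Get the people and the position right.** These matter most. Left-right thresholds increase markedly with age, so recruit 20–30 people aged 20 to 35. You need that many because sensitivity differs more than twofold. Put them in your spectroscopy RF coil, as far in as the protocol will ever place them, and use localizers to measure the glabella relative to isocenter. On the wedge, heads may have sat too far out, and each centimeter can add some 20 mT/m.

**Collect thresholds.** Choose several rise times covering your diffusion ramps. Work upward until the person first notices something, bracket that level finely, and ask where it was. Do the same after withdrawing the head by 2 and 4 cm. My estimate of the slope rests on one coil, and this gives you your own.

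**Model the answers.** Code each exposure as stimulated or unstimulated, retaining people who notice nothing at maximum output. Fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Use zero-to-peak values for rise time τ and amplitude G, and mean-center the covariates φₖ, age and axial offset.

**Choose the amplitude.** Calculate G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for the young end of your range at the deepest placement. Every second person feels that level, so leave room beneath it.

**Reconcile the old data.** Match age and position before combining datasets. Convert any unexplained difference to centimeters by dividing by your slope, and judge whether the wedge allowed that much error. Anatomy may also contribute.

Should you need stronger encoding, try a deliberate, image-verified footward shift, keeping within about 2 cm to limit distortion and resolution loss.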